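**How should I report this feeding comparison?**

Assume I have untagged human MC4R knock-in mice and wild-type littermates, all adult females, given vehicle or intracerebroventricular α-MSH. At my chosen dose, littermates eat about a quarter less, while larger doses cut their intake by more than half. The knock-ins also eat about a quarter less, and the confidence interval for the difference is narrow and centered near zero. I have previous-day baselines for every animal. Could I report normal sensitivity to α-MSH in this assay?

**Best answer**

Yes, you could, with the data you describe.

A match between a humanized line and its littermates can mislead when it comes only from a strong dose, or from an agonist that the animal doesn't make. A less sensitive line can pass either test while responding poorly to a small amount of its own hormone.

Your comparison uses α-MSH, which mice make, at a dose that clearly works in littermates but produces well under their largest response. You are therefore on the rising part of the dose-response curve, where a meaningful loss of sensitivity would show up as less suppression. Your knock-ins match there, so the ordinary analysis is all you need.

1. Divide each mouse's intake after injection by her own intake during the same hours of the previous day. This allows for differences in habitual appetite.

2. Fit a model with genotype, treatment and their interaction. If each mouse received both vehicle and peptide, account for the repeated measurements.

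3. Report the effect of α-MSH relative to vehicle in each genotype, and plot the individual animals so that readers can see the spread.

4. Give the interaction estimate and its confidence interval. This is the difference between the two genotypes' responses, and your narrow interval around zero is what supports calling them alike.

5. Show the littermate responses to larger doses that you already have. They let a reviewer see that the comparison was made at a submaximal dose.

6. State the sex, age, dose, route and measurement window in the legend.

Then write your conclusion directly: "Adult female knock-ins showed normal sensitivity to α-MSH in the acute feeding assay, matching wild-type littermates at a submaximal dose."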